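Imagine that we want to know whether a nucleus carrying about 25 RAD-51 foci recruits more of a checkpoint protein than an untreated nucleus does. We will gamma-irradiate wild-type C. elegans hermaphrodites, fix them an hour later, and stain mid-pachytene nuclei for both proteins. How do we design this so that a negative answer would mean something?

First, you must actually reach 25 foci. Standard break yields suggest about 11 Gy, but that delivers only half your target, so a negative answer would mislead you. These nuclei gain about 0.7 foci per Gy between 10 and 30 Gy, a third of the prediction. Labs get differing results, so count your own after 0, 10 and 30 Gy, stained together. If your slope agrees, start at (25 − 5) / 0.7, about 29 Gy. If it doesn't, follow your curve. Then test recruitment at the dose your counts support.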